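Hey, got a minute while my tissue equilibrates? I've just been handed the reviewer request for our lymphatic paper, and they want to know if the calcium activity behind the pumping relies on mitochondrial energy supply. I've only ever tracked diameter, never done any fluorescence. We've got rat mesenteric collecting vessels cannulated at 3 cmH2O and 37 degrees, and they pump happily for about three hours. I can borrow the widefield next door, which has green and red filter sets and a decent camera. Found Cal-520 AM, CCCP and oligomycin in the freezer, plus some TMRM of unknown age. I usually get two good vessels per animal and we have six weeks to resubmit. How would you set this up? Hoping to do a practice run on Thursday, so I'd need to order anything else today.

I'd image muscle calcium and diameter together, before and after oligomycin, which tests ATP supply more directly than CCCP. Today, order Pluronic F-127, dry DMSO, fresh TMRM, glibenclamide, wortmannin, the antioxidant MitoTEMPO and a total reactive oxygen species (ROS) probe.

On Thursday, load from the bath to favour muscle, starting with 5 µM Cal-520 and 0.05% Pluronic for 45 minutes at 37 degrees. Wash for 20 minutes and check that pumping returns. Record 30-second green-channel clips at 20 frames per second or faster, using dim light.

Take a baseline, add 1 µM oligomycin, and record every five minutes for 20 minutes. Give the animal's second vessel vehicle, aiming for six animals. Measure flash frequency, amplitude over baseline and contraction amplitude.

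Oligomycin can also suppress arterial calcium oscillations by raising ROS, though lymphatics may differ. Before attributing inhibition to ATP, compare oligomycin with and without 10 µM MitoTEMPO, checking separately that it prevents any ROS rise. Rescue implicates ROS.

If flashes stop, add 1 µM glibenclamide. Recovery suggests that KATP channels, which ROS can also open, silenced the pacemaker. Finish with high potassium to confirm the dye still responds. In a few vessels, use 20 nM TMRM to check that mitochondria stay polarised in oligomycin, adding 1 µM CCCP last as the depolarising control.

Movement will be your main nuisance, so make frequency your primary readout. If necessary, about 1 µM wortmannin suppresses contraction while largely sparing flashes, though you'll then need diameter from separate runs. Rinse the chamber with ethanol between vessels, because oligomycin sticks.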